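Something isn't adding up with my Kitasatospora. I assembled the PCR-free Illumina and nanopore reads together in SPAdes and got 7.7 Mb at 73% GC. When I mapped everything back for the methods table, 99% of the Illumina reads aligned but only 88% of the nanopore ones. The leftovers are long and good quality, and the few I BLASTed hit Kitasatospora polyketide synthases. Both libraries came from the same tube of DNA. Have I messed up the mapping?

Your mapping is probably fine, and the assembly is more likely missing real sequence, perhaps around a megabase given 12% unmapped reads. SPAdes builds its graph from the Illumina reads, so regions they cover poorly get lost, sometimes whole gene clusters. Very GC-rich polyketide genes can be underrepresented even in PCR-free libraries, and their repeated modules also collapse.

Reassemble all the nanopore reads with Flye, polish with Medaka and Polypolish, and map both sets again. I'd expect a larger genome and nanopore mapping in the high nineties.

Such losses vary between labs, so check by aligning the two assemblies and inspecting the recovered regions. Little Illumina coverage with normal nanopore depth suggests dropout, while normal coverage points to collapsed repeats. Distrust frameshifts where Illumina reads are too sparse for polishing. If the regions form separate contigs with odd nanopore depth and no Illumina support, check for carryover from another strain on the flow cell. Hold off reporting 7.7 Mb or calling any cluster absent until then.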